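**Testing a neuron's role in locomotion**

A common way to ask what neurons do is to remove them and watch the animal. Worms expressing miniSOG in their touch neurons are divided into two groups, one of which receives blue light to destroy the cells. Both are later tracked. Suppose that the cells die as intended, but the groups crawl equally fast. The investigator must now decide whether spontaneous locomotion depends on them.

Equal speeds may mean that both groups are defective, because miniSOG in these cells can impair crawling without light. Before interpreting the result, subtract the speed of dark, background-matched noncarriers from that of dark carriers. Use undisturbed hermaphrodites on food, since the lethargy fades off food and mutant males remain active. Include a mec-4 loss-of-function mutant to demonstrate detectable slowing. If dark carriers are already slow, the experiment cannot show that the neurons are dispensable. Evidence across laboratories is mixed, so make this check for every strain.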